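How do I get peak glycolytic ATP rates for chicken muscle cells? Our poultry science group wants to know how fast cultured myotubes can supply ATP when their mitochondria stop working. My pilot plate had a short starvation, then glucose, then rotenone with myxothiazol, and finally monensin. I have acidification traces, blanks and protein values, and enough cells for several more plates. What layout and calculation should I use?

Add wells fed only glutamine and wells fed only pyruvate, with the same starvation, injections and timing as your glucose wells. Blocking respiration removes respiratory CO₂, but it does not guarantee that all remaining acid is glycolytic. With monensin present, cells lacking sugar can still appear to have roughly a sixth of the capacity seen with glucose. The source is uncertain and the evidence comes from one human line, so your myotubes need their own measurement.

For every condition, subtract the cell-free blank from the final acidification rate and divide by that medium's buffering power in mpH/pmol H⁺. The respiratory term is zero after full inhibition. Convert at one ATP per proton and normalize to protein.

Present the glucose value G, each sugar-free apparent capacity B, and their ratio B/G. Also work out G − B for each independent culture, treating it only as a sensitivity estimate. If you need a firm absolute rate, measure lactate and acid over the same interval in glucose and glutamine wells. An acid surplus near B with glucose favors subtracting, while matching rates argue against it.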